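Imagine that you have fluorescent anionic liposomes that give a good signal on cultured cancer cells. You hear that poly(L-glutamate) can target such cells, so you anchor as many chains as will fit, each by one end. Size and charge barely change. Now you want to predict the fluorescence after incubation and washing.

You might think that the worst outcome is no improvement. But your liposomes already bound cells, and crowded chains can obstruct that binding. Expect about a tenth of the signal above background. Lay the same polymer over poly(L-arginine), and you may gain tenfold instead. Those figures come from just one ovarian line, and some grafts help, including hyaluronan on CD44-rich liver cancer cells. So test every polymer and attachment beside bare particles in your cells. Stay below saturation, subtract background, correct for brightness and dose, and divide coated by bare.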